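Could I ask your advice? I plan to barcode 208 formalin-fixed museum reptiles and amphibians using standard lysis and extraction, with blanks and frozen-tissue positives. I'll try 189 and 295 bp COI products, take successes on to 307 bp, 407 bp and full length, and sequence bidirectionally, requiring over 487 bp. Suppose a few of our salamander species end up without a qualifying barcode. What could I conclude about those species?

A missing barcode records a failure to amplify and read enough DNA from particular specimens. The question is whether that failure belongs to the species or to the material.

The frozen positives show that the reagents work on intact DNA. Formalin fragments and cross-links DNA, and standard lysis reverses little of that damage, so surviving templates are often only a few hundred bases or shorter. Qualification requires either a long product or overlapping shorter ones, such as both the 307 and 407 bp fragments. Damage alone could therefore defeat most specimens.

Nor does that damage cancel in comparisons among fixed species. Specimens of one species often share a collector, date and jar, and hence the same fixation time, acidity and storage history. One badly preserved lot can look like a species-specific failure.

Primer mismatch is a real alternative, because amphibian COI primer sites are variable. Frozen positives from other taxa do not test it, and failure at the short screening step excludes a specimen even if the later primers would have matched. Recovery of only short products suggests degradation, while complete failure is ambiguous.

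The supportable conclusion is only that those specimens yielded no qualifying barcode under this protocol, most probably because of preservation. Nothing follows about whether the species are unusually divergent or can be distinguished by COI. Frozen or ethanol-preserved tissue of the same species, tested with the same primers, would separate the causes: success implicates the fixed material, while failure despite amplification of a control locus such as 16S implicates the primers. Authenticated short sequences should be retained, as they may still identify the species.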